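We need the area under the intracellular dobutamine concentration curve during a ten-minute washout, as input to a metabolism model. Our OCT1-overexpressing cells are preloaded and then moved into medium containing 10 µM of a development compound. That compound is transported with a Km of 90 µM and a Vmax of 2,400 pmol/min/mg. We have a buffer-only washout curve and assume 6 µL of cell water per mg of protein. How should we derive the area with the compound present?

The compound enters a very small volume very quickly. Outside occupancy is only S/(Km + S) = 0.1, which might suggest slight stimulation of efflux. Yet influx is Vmax × 0.1 = 240 pmol/min/mg, and dividing by 6 µL/mg gives up to 40 µM inside after one minute. Uptake constants do not describe the inner face, where this pool might block export.

For first-order loss, C(t) = C₀exp(−kt). The treated-to-buffer ratio R therefore obeys ln R = (k_buffer − k_treated) × t. Whatever the decay shape, the area you need is

AUC_treated = ∫ R(t) × C_buffer(t) dt.

R can reach about two within two minutes, so assuming it stays near one could underestimate exposure by nearly half. Obtain it as follows.

1. Run uptake with 2 µM probe and 20 µM partner, then swap roles. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)].
2. Keep out-of-range values. Reproducibly negative values provisionally suggest R above one, while values over 100% may mean stimulated efflux. Confirm enhancement over roughly 0.3 to 50 µM of both compounds. Zero inhibition does not establish R = 1.
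3. Measure R directly, which matters most. Preload for 60 minutes, wash twice, add buffer with or without compound, and assay cells at 2, 5 and 10 minutes.
4. Include time-zero and sub-minute samples, because much of the gap can open early. If R jumps and then plateaus, abandon the single exponential.
5. Repeat in empty-vector cells and measure the compound inside the cells.
6. Integrate the measured treated curve by the trapezoidal rule.

Doubling is only a starting expectation from limited evidence, and the inhibitory site is unproven. Your pair could stimulate efflux or not interact, and low expression or dominant passive diffusion should shrink any effect.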